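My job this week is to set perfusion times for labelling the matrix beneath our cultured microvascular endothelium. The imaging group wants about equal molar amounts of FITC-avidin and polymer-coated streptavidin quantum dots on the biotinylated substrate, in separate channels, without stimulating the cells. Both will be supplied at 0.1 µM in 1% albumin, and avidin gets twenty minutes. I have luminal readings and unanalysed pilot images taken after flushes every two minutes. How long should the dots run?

Going by bulk, I would give the dots an hour or more. But that comparison requires a common route. Avidin passes between cells, while these dots seem to pass through them, with an apparent permeability that can be about four times higher. An hour could overshoot roughly tenfold.

While binding sites remain plentiful, the amount deposited per area is P × C × t. At equal concentrations, my dot time is therefore 20 minutes × P(avidin)/P(dots), which makes five minutes my provisional answer.

That factor may not hold for our cells and dot coating, so I will get our own from the pilot images. After confirming linear fluorescence and spare capacity in an empty channel, I will fit captured intensity against time and use P = (dI/dt)(V/A)/I₀, with I₀ the luminal signal from the same segment. Our channels are identical, so the volume-to-area ratio cancels.

I also need the dots to reach the matrix, and any retained in thin cytoplasm would inflate my estimate. I will remove the cells from one channel and measure what remains before fixing the schedule.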